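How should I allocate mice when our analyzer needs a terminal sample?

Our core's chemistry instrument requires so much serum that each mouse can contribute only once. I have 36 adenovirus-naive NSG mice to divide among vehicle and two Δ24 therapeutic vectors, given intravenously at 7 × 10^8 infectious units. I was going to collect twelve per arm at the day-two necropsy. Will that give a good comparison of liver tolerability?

Split every arm between two collection times, about 12 hours and 48–72 hours. Randomly assigning six mice per arm to 12 hours and six to 48 hours would fit your numbers, though you should check power against your assay's variability.

Extra animals on day two cannot reveal a rise that has already subsided. The first wave of enzymes accompanies Kupffer cell death, which incoming capsids probably cause. The second is tied to expression of viral genes within the liver. A normal result in either window leaves the other unanswered.

Request ALT, AST and LDH, and log physical particles as well as infectious units. Analyze each cohort by one-way ANOVA, using Dunnett's test against its own vehicle mice or Tukey's test between vectors.

Although some Δ24 vectors produce just the first wave in BALB/c mice, late injury in NSG mice can be bad enough to require euthanasia. Agree on humane endpoints beforehand and watch the animals closely. Results are inconsistent across labs, and nobody has established whether strain or backbone explains it, so test your chosen hours in a small time course first.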